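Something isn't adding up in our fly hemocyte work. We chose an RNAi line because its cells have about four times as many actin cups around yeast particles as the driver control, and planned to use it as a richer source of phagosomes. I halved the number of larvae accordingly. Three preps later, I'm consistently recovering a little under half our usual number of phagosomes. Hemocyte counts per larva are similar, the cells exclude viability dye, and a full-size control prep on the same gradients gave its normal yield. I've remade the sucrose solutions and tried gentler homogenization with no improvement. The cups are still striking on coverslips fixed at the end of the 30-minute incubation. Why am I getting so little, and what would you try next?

Your RNAi probably stalls cup closure, so cups accumulate without making extra phagosomes. Half the larvae giving just under half the yield means recovery per larva is about normal or slightly lower, and the control prep clears your gradients.

- Feed both genotypes fluorescein-labeled yeast for 10, 30 and 60 minutes, quench external particles with trypan blue, and count internal yeast per cell.
- If the RNAi cells catch up or overtake, closure is slow, and a longer incubation may help, although the phagosomes will be more mixed in age.
- If they really contain more internal yeast at 30 minutes, follow particles through the pellet and gradient fractions, since actin-coated phagosomes could be lost there.

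For production, I would return to the driver control at full larval numbers, which also avoids potentially abnormal phagosomes.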